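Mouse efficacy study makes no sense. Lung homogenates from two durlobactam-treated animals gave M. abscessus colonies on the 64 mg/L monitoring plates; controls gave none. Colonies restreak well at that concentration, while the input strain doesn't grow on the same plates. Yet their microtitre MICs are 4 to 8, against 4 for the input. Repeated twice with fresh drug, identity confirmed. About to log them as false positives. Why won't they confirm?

Don't log them as false positives. Growth on restreaking, where the input fails, suggests a real difference that your broth test misses. I'd consider these causes in order:

1. They are resistant mutants whose phenotype shows on agar. Durlobactam resistance in M. abscessus, especially from loss of the penicillin-binding protein PonA1, can be high on agar while the broth MIC moves twofold or less. Repeating the broth test won't confirm it.
2. The phenotype depends on medium or time. Plates are usually Middlebrook agar incubated longer than a Mueller-Hinton MIC, so slow growers or tolerant cells can emerge as durlobactam decays. Compare both media as broth and agar, reading at days 3, 5 and 7.
3. Resistance is lost during drug-free subculture, as with an unstable amplification or adaptation. Compare inocula taken directly from drug plates with those passaged without drug.
4. Only a minority of cells is resistant, and the small broth inoculum misses them. Plate serial dilutions on 0 to 64 mg/L and calculate the fraction growing. This also exposes an inoculum effect from heavy streaks.

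Start with agar dilution beside the input and a susceptible reference. Use fresh 7H10 with twofold steps from 1 to 128 mg/L and drug-free controls, spot 15 µL at OD600 0.05, and read after five days at 37 °C. A repeatable fourfold or greater rise indicates reduced susceptibility. If that's inconclusive, run the other comparisons with matched CFU, then a time-kill for tolerance.

Freeze stocks from the drug plates now, and sequence that growth alongside the input, checking copy number as well as variants. Look at ponA1 first, though an intact gene doesn't exclude resistance. Meanwhile, record them as "growth on 64 mg/L agar, broth MIC 4 to 8, suspected resistance". Two animals can't establish that treatment selected them, and the effect on efficacy in vivo is uncertain.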